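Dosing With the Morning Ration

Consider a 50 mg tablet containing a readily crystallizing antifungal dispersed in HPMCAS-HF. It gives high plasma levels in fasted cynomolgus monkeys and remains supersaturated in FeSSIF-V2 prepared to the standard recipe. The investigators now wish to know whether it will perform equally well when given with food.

The standard recipe represents only pH 5.8, whereas the fed monkey intestine may approach 5.0, where this polymer is barely soluble. Release must therefore be compared at pH 5.0, 5.5, 5.8 and 6.0. Follow tablets for five hours at 75 rpm, loaded to at least twice crystalline solubility, beside a crystalline control. Failure to exceed that solubility in the two lowest media, with crystals forming in the matrix and an unchanged control, warns of a smaller, much later plasma peak. The link is only tentatively established, and a fed/fasted crossover must determine its size.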